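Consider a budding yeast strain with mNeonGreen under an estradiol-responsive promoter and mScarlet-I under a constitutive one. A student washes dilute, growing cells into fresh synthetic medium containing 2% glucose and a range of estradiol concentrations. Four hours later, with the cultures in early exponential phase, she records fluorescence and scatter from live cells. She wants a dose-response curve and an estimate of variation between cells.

Most people would begin by dividing green by red for each cell, and here that is correct. The constitutive protein accounts for much of the variation in size and general expression capacity.

The ratio becomes unreliable when glucose is withdrawn or exhausted. Some cells then acidify sharply, and their mNeonGreen dims while mScarlet-I remains bright, notwithstanding similar tabulated pKa values. Such experiments call for an mScarlet-I reporter divided by forward scatter. This student's cells, however, were transferred into 2% glucose and are still growing exponentially. Their cytosolic pH should be uniform and near neutral, so her strain is suitable as it stands.

She should gate single cells, subtract the background of a nonfluorescent strain, and correct any spillover using single-color controls. She then calculates corrected green divided by corrected red for every cell. Plotting each culture's median ratio against estradiol concentration gives the dose-response curve. The interquartile range divided by the median describes variation between cells at doses where green is clearly above background, and independent cultures provide the uncertainty.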